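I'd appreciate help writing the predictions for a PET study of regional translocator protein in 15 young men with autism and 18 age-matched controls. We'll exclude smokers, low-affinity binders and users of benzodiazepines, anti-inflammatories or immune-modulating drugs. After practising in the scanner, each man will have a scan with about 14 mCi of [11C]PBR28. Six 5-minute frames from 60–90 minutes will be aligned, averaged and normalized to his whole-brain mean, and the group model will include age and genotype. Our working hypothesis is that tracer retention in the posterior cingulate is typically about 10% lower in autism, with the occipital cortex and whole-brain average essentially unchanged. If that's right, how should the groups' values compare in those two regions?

Normalized uptake should average about 10% lower in the autistic group's posterior cingulate and be about equal between groups in the occipital cortex. For illustration, if controls average 1.10 in the posterior cingulate, the autistic men should average about 0.99, with some overlap between individuals.

Because the whole-brain mean is unchanged, both groups are divided by essentially the same value, and the regional difference carries through. Normalization also cancels much of the variation from dose, body size and binding affinity, and your model adjusts for remaining age and genotype effects.

One scan per man would be inadequate if these ratios swung widely between sessions. However, most day-to-day influences move the whole brain together and divide out, while practice, frame alignment and 30 minutes of data limit motion and counting noise. What remains is probably a few percent, and it adds scatter without favouring either group. Taking a rough total spread of 5–8% between men, including that session noise, the standard error of the group difference is about 2–3%. A 10% deficit is roughly three to five times that, so session variation is unlikely to hide it or create a comparable occipital difference.

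You could write: "Adjusting for age and genotype, we predict approximately 10% lower whole-brain-normalized [11C]PBR28 uptake in the posterior cingulate in autism, with no appreciable group difference in the occipital cortex."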